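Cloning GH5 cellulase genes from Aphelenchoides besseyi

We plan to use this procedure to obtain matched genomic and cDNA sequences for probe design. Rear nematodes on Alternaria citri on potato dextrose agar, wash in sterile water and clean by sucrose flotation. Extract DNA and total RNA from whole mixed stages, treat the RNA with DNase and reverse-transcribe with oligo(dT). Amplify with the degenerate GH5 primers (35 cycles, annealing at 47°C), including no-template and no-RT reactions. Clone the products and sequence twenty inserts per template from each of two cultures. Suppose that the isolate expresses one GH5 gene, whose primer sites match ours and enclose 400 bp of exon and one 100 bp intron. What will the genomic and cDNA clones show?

The genomic clones should carry a 500 bp insert and the cDNA clones a 400 bp insert, plus any primer sequence not counted in those lengths. They will match across the exons, apart from occasional allelic differences or PCR errors, and alignment will reveal one 100 bp intron, normally bounded by GT and AG. Both cultures should agree, and both controls should be blank.

The difference arises because splicing removes the intron from the mRNA. Residual Alternaria could contribute a stray clone at this permissive annealing temperature, but washing and flotation remove most fungus, the primers match the nematode gene, and sequencing would distinguish any fungal insert. Design probes from the shared exon consensus.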